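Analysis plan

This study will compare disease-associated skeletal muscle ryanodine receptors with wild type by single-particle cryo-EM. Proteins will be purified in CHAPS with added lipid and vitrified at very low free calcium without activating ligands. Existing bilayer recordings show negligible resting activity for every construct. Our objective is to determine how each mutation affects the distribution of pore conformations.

A hasty report would call a mostly open mutant constitutively open, although the preparation itself may tip a sensitized channel while sparing wild type. We will therefore first rank constructs in bilayers with 2 mM ATP at 40 nM free calcium, anticipating possible open majorities for strong responders. Each class fraction will be interpreted only against wild type with identical detergent, buffer, support and processing. Because this behavior is not established across mutations, we will check whether the structural and functional rankings agree. No fraction will be presented as a physiological open probability.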